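What a stock picks up during its history can pass for an experimental finding. In fruit flies, a control line may harbour a life-shortening infection, probably Nora virus. A mutant kept in other vials then seems unusually durable, and fresh cohorts from those stocks repeat the illusion.

The passenger can also be genetic. Pichia yeast strain X-33, nominally wild type, makes histidine poorly because of an altered enzyme. In medium lacking histidine, its sluggishness can be taken for the best growth that the food source allows. Both errors begin with an unexamined standard.

**Worked case**

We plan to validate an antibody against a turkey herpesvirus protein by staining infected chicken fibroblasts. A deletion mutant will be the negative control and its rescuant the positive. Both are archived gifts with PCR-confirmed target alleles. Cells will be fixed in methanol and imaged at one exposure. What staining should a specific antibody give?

This test presumes that two old stocks differ in exactly one respect, so any additional difference will be read as that one. The separately stored viruses resemble the separately housed flies, while "rescuant", like the yeast's label, promises more than has been checked.

A specific antibody should stain only the rescuant's cells. So might an antibody that binds another viral protein, if the mutant has also lost that protein. We would then certify the wrong specificity. Herpesvirus partners can differ by a dozen or more protein-altering mutations, and deletions can exceed their stated size.

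Flies can be cleaned and yeast supplemented, but these differences must first be found. Sequence the whole genomes of both staining stocks, align them to one reference, confirm the deletion's boundaries and record each unshared variant's coding effect. Credit lost staining to the intended deletion if nothing else separates them. Otherwise, repeat with a pair from one clone, also fully sequenced.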